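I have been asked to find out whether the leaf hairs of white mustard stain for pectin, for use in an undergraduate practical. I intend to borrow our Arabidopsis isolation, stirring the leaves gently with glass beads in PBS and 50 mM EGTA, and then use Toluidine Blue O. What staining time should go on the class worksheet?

Above all, I must try an hour in the dye before believing a pale result. Stirred Arabidopsis Col-0 trichomes mostly stay faint at 5 minutes, unlike vortexed ones, but are pinkish purple by about 60. That is only a judgment from micrographs, and mustard may keep different time.

I'll stain aliquots for 5 and 60 minutes and cross-check another with Ruthenium Red. If both times fail, I'll check the dye and that aliquot before suspecting pectin loss. Otherwise, the worksheet gets 5 minutes if that works, and an hour if it doesn't.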